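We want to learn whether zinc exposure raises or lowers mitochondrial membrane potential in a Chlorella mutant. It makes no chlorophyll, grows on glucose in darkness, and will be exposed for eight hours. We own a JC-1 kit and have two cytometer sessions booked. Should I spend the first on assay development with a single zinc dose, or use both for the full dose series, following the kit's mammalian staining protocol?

Chlorophyll spilling into the red channel would be most people's concern, but your mutant has none.

My concern is moving a reporter between distant organisms and expecting its interpretation to travel with it. Cells differ in how they admit, expel and concentrate such molecules, so an orderly response may reflect something other than the intended quantity. A ratio that climbs with zinc dose could persuade you of hyperpolarization that isn't there.

Take the development session. In Prototheca wickerhamii, a colourless relative of Chlorella, the uncoupler CCCP can shift JC-1 towards the higher ratio normally read as increased potential. The evidence is sparse and the mechanism unknown, so your strain may behave perfectly well, but I would check.

Run vehicle, zinc and several CCCP concentrations with identical staining, plus dye-free cells for background. Look at red and green separately as well as their ratio. If CCCP clearly lowers the ratio, go on to the dose series, and confirm the direction with another probe that passes an uncoupler test. Otherwise, treat a zinc-induced rise as no more than a possible mitochondrial disturbance, with its direction unresolved.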